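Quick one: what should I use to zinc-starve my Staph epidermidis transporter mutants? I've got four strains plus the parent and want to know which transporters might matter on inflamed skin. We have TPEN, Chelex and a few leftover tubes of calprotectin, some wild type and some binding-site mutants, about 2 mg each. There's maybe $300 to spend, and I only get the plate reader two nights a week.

Use the wild-type calprotectin, since it's closest to what cells meet on inflamed skin. The mutant lacking the six-histidine site looks cleaner because it spares manganese and iron, but those metals may hinder zinc uptake through the metallophore staphylopine, making AdcA look more important than it is. That applies to S. aureus and may carry over if your strain has the cnt genes.

1. On night one, titrate 0 to 500 µg/ml against the parent in 38% TSB and 62% Tris/NaCl buffer containing 3 mM calcium. Inoculate 100 µl wells at 1:100.
2. On night two, run all five strains in triplicate at a mildly inhibitory dose, alongside untreated and 50 µM zinc rescue wells. At 250 µg/ml, that uses 0.75 mg.
3. Next week, repeat the hits with wild type, adding the site mutants as different metal environments. Check the actual mutations, since site numbering varies between labs.

If protein runs short, titrate TPEN, though it also chelates inside cells. Transporters can cover for each other, so normal growth doesn't rule one out.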